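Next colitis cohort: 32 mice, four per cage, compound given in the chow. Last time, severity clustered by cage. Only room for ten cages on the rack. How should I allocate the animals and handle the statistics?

Use all ten cages, with eight holding three mice and two holding four. Chow is delivered by cage, so the cage is your experimental unit, and two arms give you five each.

- Balance cages by weight and litter, then randomise them to diet within sex, with one larger cage per arm. Avoid regrouping adult males.
- Mix bedding between cages for two weeks before dosing to even out microbiota, and spread treatments across rack positions.
- Record food intake, plus water intake if using DSS, since palatability can change exposure.
- Prespecify one primary outcome. Compare cage means by t test, or use a mixed model with cage as a random effect, adding mouse for repeated measurements.

Five cages per arm only detects large effects, so check power against your previous data and plan a second cohort as a block if needed.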